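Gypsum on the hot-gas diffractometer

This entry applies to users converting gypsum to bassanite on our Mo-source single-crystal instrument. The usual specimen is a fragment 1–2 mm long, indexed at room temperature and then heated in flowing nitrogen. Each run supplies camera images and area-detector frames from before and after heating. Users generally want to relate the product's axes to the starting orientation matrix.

1. Prepare micrometre grains before heating anything. A standard fragment is large enough to lose its bulk orientation, apparently because retained water dissolves gypsum and reprecipitates bassanite randomly. Gas flowing outside cannot be expected to drain internal cavities. Grind spare material through a 35 µm sieve and give it one hour at 130 °C in an open dish.

2. Weigh that portion before and after, because appearance does not measure conversion. The fraction converted is approximately the percentage lost divided by 15.7. Losses approaching 20.9% point to soluble anhydrite. This rehydrates rapidly in air, so use dry nitrogen for storage.

3. Index the mounted parent and record its setting, since direction labels depend on it. The chains that should become the product's c-axis lie along [100] in C2/c and [101] in I2/a or I2/c.

4. Heat the fragment, collect a complete rotation at 5° intervals, and compute pole figures. Expect rings and little texture even if the camera shows an unchanged shape with parallel needles. The interior dominates the signal, so this cannot exclude inheritance near the surface.

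5. Take the fine material to the TEM, which can isolate single grains. Apply it to carbon-coated grids in absolute ethanol and immediately record several positions on several grains. Single-crystal patterns from porous grains, each originally one crystal, support inheritance.

6. Monitor damage, because electrons also transform the sample. Bassanite can tolerate around 3,000 electrons/Å². Vanishing weak h0l reflections with odd l mark insoluble anhydrite, and emerging rings need checking against CaO.

7. Inspect a spare fragment in transmitted light after 30 minutes at 100 °C. Partial conversion leaves it clear enough to reveal cavities and disordered fibres, which would implicate trapped water.

8. Run a thickness series on this instrument before adopting a size limit. None is established, and humid gas or sealed capillaries may change how even fine grains behave.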